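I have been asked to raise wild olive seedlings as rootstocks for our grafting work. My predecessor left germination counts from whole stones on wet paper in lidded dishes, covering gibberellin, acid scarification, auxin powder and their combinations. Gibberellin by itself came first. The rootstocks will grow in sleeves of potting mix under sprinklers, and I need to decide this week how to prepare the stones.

A closed dish holds hormone against the seed, whereas watered mix lets it drain away. My ranking could therefore reverse in the sleeves. Gibberellin might need a scarified stone to enter in time, and powder that encourages mold on wet paper might help in soil. Those explanations are unproven, and I cannot assume olive behaves this way. Before dropping anything, I will sow about 70 stones each under our sprinklers: untreated, each single treatment, acid plus gibberellin, and all three. Live seedlings per stone sown, after at least two months, will decide.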